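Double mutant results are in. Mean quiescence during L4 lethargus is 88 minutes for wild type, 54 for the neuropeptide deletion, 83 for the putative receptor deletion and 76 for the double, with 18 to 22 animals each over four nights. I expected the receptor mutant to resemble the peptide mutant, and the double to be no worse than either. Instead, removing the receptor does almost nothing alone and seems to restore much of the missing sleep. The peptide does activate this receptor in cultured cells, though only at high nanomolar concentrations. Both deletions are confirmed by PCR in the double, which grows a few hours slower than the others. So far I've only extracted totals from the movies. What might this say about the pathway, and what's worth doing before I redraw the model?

Taken at face value, this is suppression: the sleep loss in the peptide mutant largely requires the receptor. That argues against the peptide promoting sleep by activating it, and high nanomolar activation is weak evidence for a physiological pairing. My working model would be a wake-promoting receptor, driven by another ligand, whose pathway the peptide normally restrains through a different receptor.

First, though, go back to the movies. The slower-growing double may simply have a longer lethargus, accumulating more quiescence while sleeping just as poorly. Extract lethargus duration, ideally from the pause in pumping, along with fraction quiescent, bout length and bout number. See whether sleep bouts lengthen after longer motion bouts, since this homeostasis can fail despite normal totals. Check movement outside lethargus too, since sluggishness can score as sleep. A restored fraction with normal duration and waking movement would support real suppression.

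Then fit the peptide by receptor interaction with night as a blocking factor, and check that the double beats the peptide mutant on each night.

If it holds, retest both singles and rebuild the double using outcrossed or independent alleles, since a background suppressor from the receptor stock could explain both surprises. Genotype all strains and crossing males for fln-2(ot611), an X-linked allele in some stocks. It may mask the quiescence deficit of ceh-17 mutants, but another variant could be responsible, so outcross either way.

Restoring the receptor in the double should bring quiescence back towards 54 minutes. Check that quiescent doubles respond slowly to a mild stimulus but wake to a strong one. Finally, if peptide overexpression induces quiescence even without this receptor, you have good grounds to draw in another one.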